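Puromycin labelling is meant to reveal where cells make protein. The drug tags growing chains, so signal in a nerve's axon suggests manufacture on the spot. But treating only the cell bodies can produce axonal signal as well, possibly through rapid shipment of tagged protein or spread of the drug.

PET tracking is meant to reveal where transplanted cells go. Their radioactive metal label, however, outlives cells that die and accumulates in the skeleton, suggesting colonies that aren't there. The mechanisms differ, but both methods mislead when a label makes a journey that the experimenter hasn't allowed for.

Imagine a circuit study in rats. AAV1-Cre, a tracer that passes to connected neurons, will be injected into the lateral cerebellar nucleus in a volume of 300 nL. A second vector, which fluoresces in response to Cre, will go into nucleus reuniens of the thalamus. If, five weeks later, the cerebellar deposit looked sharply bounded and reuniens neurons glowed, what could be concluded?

The tempting inference allows Cre only one itinerary. Yet glowing reuniens cells, like the tagged axon or radioactive bone, establish only that label arrived. If virus entered another population projecting there, the study would award that population's connection to the cerebellum.

In mice, cerebellar nuclear injections of AAV1-Cre can directly infect the parabrachial nucleus while appearing contained. The likely conduit is the superior cerebellar peduncle, the fibre bundle that this nucleus surrounds. Labelling in parabrachial targets, such as reuniens and amygdala, cannot be called cerebellar until that route is excluded.

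Rats share the anatomy, which makes leakage a suspicion to test. Use small, dorsal injections of GFP-tagged Cre, since a reporter placed in reuniens won't reliably reveal brainstem infection. Survey the whole parabrachial nucleus on the injected side, and set aside animals with many nuclei as bright as the injection core. Then place a retrograde tracer in reuniens. A real projection should yield labelled cell bodies in the lateral cerebellar nucleus.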